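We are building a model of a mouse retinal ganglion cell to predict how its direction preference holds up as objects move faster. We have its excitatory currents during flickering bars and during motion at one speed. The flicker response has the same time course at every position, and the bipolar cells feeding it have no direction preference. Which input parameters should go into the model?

Under linear summation, the measured map is M(x,t) = ΣwᵢSᵢ(x)Kᵢ(t), with weights w, spatial profiles S and kinetics K. Identical kinetics give M = K(t)ΣwᵢSᵢ(x), which is untilted whatever the individual widths. Yet differences in size, orientation or surround can generate nearly as much selectivity as kinetics, at least in simulations.

The parameters must therefore be measured before summation. Image glutamate at individual terminals during bar noise at several orientations. Fit each terminal's time course, width, elongation and surround, sum the fitted inputs at their measured positions, and verify predictions against held-out speeds.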